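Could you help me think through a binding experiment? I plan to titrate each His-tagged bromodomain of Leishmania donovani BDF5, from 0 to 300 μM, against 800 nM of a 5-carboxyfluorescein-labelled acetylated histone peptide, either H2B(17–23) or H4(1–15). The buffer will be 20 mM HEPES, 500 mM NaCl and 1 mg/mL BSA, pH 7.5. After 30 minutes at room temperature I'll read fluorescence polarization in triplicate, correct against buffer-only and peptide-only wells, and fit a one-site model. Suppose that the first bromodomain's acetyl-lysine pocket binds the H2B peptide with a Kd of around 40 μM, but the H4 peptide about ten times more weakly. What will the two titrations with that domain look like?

Let's start with what sets the signal. Free peptide tumbles quickly and gives low polarization, while peptide bound to a bromodomain of roughly 15 kDa tumbles slowly enough to give a clear increase. Our 800 nM tracer is far below either Kd, so depletion is negligible and the bound fraction is simply protein concentration divided by that concentration plus Kd. Thirty minutes is ample for such weak interactions to equilibrate.

For H2B, we get 20% bound at 10 µM, 50% at 40 µM, 71% at 100 µM and 88% at 300 µM. For H4, with a Kd near 400 µM, the same points give about 2%, 9%, 20% and 43%.

Could so much protein raise polarization without using the pocket? At 300 µM we have roughly 5 mg/mL, which should increase viscosity by only a few percent, too little to mimic either curve. Sticking through the dye or the basic peptide would matter if its Kd were in the high hundreds of micromolar, particularly for H4. However, 500 mM salt suppresses electrostatic sticking, and nothing here points to a strong dye interaction. Non-acetylated tracers would check that. Any binding to BSA is present throughout and should mostly affect the baseline.

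We should also ask whether the range defines both plateaus. It nearly does for H2B, but H4 never reaches its midpoint, so its fitted Kd and maximum will trade off against each other. We cannot safely borrow the H2B maximum, because the dye may move differently in the two complexes.

We therefore expect H2B to give a clear hyperbola, half-maximal near 40 µM and flattening by 300 µM. H4 should give a shallow, gently curving rise with no plateau, reaching about half the H2B increase if their bound signals are similar. We can fit a useful Kd for H2B, and should report H4 as weak binding with a Kd probably above 300 µM.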